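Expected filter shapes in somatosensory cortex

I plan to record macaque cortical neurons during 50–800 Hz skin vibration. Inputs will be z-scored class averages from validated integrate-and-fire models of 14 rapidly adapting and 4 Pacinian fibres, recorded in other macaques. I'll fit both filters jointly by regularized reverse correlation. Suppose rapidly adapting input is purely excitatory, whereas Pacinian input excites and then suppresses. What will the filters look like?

If your filters came out wrong despite validated models and good predictions, I would look first at the class averages, since validation can't show that those fibres resemble the ones feeding your neuron. Four Pacinian fibres is a small sample, and their thresholds will differ. However, z-scoring removes overall gain, and fibres within a class share broadly similar tuning and timing. To erase or invent a suppressive lobe, your sample would need quite different temporal behaviour, whereas modest changes in weight and latency are much more likely. Refitting with each fibre omitted would show the sensitivity.

I would next consider whether regularization and the limited stimulus band could create false negative lobes. Your regressors, though, are spiking responses, which rectify the vibration and carry its slow envelope, so they contain power below 50 Hz. Joint fitting also accounts for their correlation. Some smoothing and small ripples are plausible, but a reversed shape is not likely.

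You should see a mainly single positive lobe for the rapidly adapting filter, beginning after the conduction delay and decaying towards zero. The Pacinian filter should be biphasic, with an early positive lobe followed by a negative one. Their heights will represent effects per standard deviation of input.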